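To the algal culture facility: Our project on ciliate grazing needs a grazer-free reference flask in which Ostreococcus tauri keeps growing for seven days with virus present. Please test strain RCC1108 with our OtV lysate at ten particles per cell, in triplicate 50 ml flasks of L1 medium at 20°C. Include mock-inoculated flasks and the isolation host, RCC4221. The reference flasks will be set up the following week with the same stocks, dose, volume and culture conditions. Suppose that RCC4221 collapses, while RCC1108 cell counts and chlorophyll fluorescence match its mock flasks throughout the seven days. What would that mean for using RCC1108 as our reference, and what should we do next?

The collapse of RCC4221 would show that the lysate was infectious and that your medium and temperature allow lysis, so a dead stock could not explain the survival of RCC1108. Underdosing is also unconvincing. Ten particles per cell may mean considerably fewer infectious units, but seven days allows several rounds of infection, and a susceptible population would amplify the virus and fall behind its mocks.

Ostreococcus can recover from infection through the outgrowth of resistant cells, so a healthy final reading alone could hide an early crash. Here, though, the counts match throughout, and fluorescence agrees with them. Matching would mean little if both sets of flasks were stalled, but the mock counts will show growth directly, without any extra work.

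The result would not tell us why RCC1108 is unaffected. The virus might fail to attach, be blocked after entry, or replicate in a small minority of cells. Those distinctions would matter for a study of resistance, but your reference only has to keep growing with virus present, and it would do so in each case. Even if some particles adsorb or decay during the week, the test reproduces the exposure that your reference will receive.

That leaves whether the result carries over. Resistance can depend on the viral isolate and can shift during prolonged culture, but you will use the same stocks, dose, volume and conditions just one week later. A substantial change in that time is unlikely, and the triplicate test is effectively a rehearsal of the reference itself.

That outcome would mean RCC1108 is a suitable reference, growing like its mocks for seven days with this lysate at this dose. I am confident it would do the same the following week. Go ahead and set up the reference flasks with RCC1108 as planned.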